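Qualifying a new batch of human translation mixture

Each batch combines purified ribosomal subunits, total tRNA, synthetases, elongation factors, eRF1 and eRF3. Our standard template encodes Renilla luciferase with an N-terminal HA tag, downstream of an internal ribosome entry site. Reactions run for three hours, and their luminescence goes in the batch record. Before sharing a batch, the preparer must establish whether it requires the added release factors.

Base this decision on product size. Light output may barely fall without release factors, apparently because ribosomes read through the stop and make longer, active luciferase.

1. Count codons from the reporter's stop to the next in-frame stop and to the transcript end. Multiply by 0.11 kDa so you can choose a gel that resolves the extensions.
2. Prepare a complete reaction, one lacking both release factors, and one lacking eEF2. The last shows what failed synthesis looks like.
3. Divide each between the luminometer and an anti-HA blot. Bands that move upward upon release factor omission are the main evidence. Examine entire lanes, since scattered product looks faint.
4. Incubate a portion with RNase A, because this removes shifts caused by attached tRNA while leaving polypeptide extensions intact.
5. Blot cell-derived components, at their per-reaction amounts, for both factors against standards reaching one fiftieth of the working dose. Brightness alone cannot establish contamination.
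6. Repeat with a second protein to exclude a reporter quirk.

Findings vary among laboratories, so verify this pattern before making it an acceptance criterion.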